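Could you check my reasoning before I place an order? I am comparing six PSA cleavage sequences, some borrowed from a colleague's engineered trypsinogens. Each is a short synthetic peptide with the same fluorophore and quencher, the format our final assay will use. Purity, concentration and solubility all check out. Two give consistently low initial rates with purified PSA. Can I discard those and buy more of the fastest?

Yes, you can. A cleavage sequence can be unfairly marked down when it replaces the acidic propeptide in a cell-expressed zymogen, because that scaffold may supply less activatable enzyme. Your substrates are synthetic peptides, so no zymogen has to be expressed or activated, and you are already testing the final format. Rank them by initial rate at matched PSA and substrate concentrations, after subtracting the no-enzyme blanks and converting fluorescence to product. Drop the two slow ones, and order the fastest, provided its background is acceptable.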